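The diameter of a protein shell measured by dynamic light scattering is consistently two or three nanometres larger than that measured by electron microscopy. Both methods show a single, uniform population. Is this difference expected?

Yes, a difference of two or three nanometres is expected, and a single, uniform population by both methods suggests that the preparation is fine.

Dynamic light scattering measures how quickly a particle diffuses and reports the diameter of a sphere that would move at the same rate. This hydrodynamic diameter includes the drag from associated water, surface protrusions and flexible loops or tags. Electron microscopy mainly shows the compact protein wall, and flexible parts contribute little to the visible edge. Your difference amounts to only 1 to 1.5 nm on each side, which these effects can readily explain.

Two features of the measurements tend to widen the gap. Light scattering is weighted strongly towards larger particles, so even a slight spread in size raises the average without producing a second peak. If the micrographs are of negatively stained material, drying and stain around the edge can also alter the apparent diameter, often making it smaller, although hollow shells can flatten and look wider.

No further experiment is needed, and both values can be reported as they stand. Give the light scattering result as the Z-average hydrodynamic diameter with its polydispersity index, for which a value below about 0.1 supports a narrow distribution. Give the microscopy result as a mean outer diameter with its standard deviation, the number of particles measured and the preparation method. If the buffer contains glycerol or sucrose, make sure that the software uses its actual viscosity, because leaving the setting at water inflates the diameter by roughly 15% with just 5% glycerol.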